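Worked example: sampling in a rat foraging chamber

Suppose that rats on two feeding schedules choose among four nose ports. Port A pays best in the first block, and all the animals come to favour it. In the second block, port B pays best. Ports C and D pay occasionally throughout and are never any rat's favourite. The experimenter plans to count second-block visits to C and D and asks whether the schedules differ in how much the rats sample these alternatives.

Divide each rat's visits to C and D by its total second-block choices, and compare the feeding groups with the rat as the unit of analysis.

Exploration scores become ambiguous when a reversal leaves just two options. After the fitted values cross, the lower-valued option is also the old favourite, so a habitual return is counted as exploring. Here the counted ports are neither currently best nor previously preferred, and returns to A add nothing to the count. Report the difference in sampling rates, with its confidence interval, as planned.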